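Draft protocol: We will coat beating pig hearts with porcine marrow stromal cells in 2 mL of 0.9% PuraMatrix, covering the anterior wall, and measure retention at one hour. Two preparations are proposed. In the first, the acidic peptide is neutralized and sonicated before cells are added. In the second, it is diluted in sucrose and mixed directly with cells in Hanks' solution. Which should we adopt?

Comments: The routes differ in whether the carrier assembles before or after placement. A layer probably needs to finish forming on its support to be cohesive, so setting and fragmenting it beforehand risks losing whatever it carries.

In rats, neutralized PuraMatrix aggregates and increases cell death. Sonication restores viability, but the material leaves the heart within an hour despite passing a tilt test. I suspect that the first route would waste your dose in pigs too.

Adopt the second, with checks for the new species:

1. Bring 720 µL of 2.5% stock to 1 mL with concentrated sucrose, giving about 10% sucrose. Add no base.
2. Mix with 1 mL of cells in Hanks' solution immediately before use.
3. In a bench batch, compare viability with saline at 10 and 60 minutes.
4. Confirm one-hour retention in a closed-chest pilot animal.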